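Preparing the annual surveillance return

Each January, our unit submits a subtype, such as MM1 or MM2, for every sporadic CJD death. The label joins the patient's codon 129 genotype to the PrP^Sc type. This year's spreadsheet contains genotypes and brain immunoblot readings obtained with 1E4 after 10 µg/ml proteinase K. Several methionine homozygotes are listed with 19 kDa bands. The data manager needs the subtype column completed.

1. Do not convert these rows to MM2, even provisionally. At this enzyme dose, 1E4 can make type 1 look about 2 kDa too small, so MM1 deaths could be miscounted. Protease-sensitive abnormal PrP can also produce that band.

2. Request hour-long, 37 °C digests of equal aliquots at 0, 5, 10, 25, 50 and 100 µg/ml, probed with 1E4 and 3F4. The subtype depends on which band withstands more than 25 µg/ml.

3. Accept only doses, usually 50 µg/ml or higher, where similarly treated type 1 and type 2 controls sit at 21 and 19 kDa and non-CJD brain is blank. Published evidence is slight, so local controls must set the cutoff.

4. For methionine homozygotes, enter MM1 when 21 kDa takes over, and MM2 when 19 kDa endures with both antibodies. Query MM1+2 only if both endure, because a transient band proves no mixture.

5. Submit the genotype with "type undetermined" when retesting is impossible or the signal disappears. Refer disappearing signals for immunohistochemistry and full PRNP sequencing, because they do not exclude prion disease.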